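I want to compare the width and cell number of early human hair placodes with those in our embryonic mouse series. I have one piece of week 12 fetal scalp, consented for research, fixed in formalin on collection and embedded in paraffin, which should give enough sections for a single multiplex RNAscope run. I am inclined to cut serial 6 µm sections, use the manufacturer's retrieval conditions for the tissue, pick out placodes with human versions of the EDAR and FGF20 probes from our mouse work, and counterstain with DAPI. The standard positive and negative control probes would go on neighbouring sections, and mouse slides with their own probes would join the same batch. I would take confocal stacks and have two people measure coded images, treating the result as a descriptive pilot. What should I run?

With only one run, I first need there to be placodes in the block. Week 12 is about when scalp follicles begin, although the stage depends on how the age was counted. If placodes lie a few hundred micrometres apart, thirty sections across several millimetres of skin should meet a handful or more. That is enough for a description, even if some have already become germs.

RNA quality and retrieval worry me less. Prompt fixation favours good signal, and trying several conditions would use up the sections I need to measure. The human positive control will reveal poor RNA or retrieval, while the mouse slides will reveal a failed batch. I can't be sure that FGF20 marks the same territory in both species, but EDAR and the crowded, elongated nuclei give me other ways to recognise a placode.

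The dimensions are more troublesome. A placode perhaps 60 to 100 µm across will span ten to seventeen sections. A random cut through a round one shows, on average, about four fifths of its true width, and a glancing cut shows far less, which could rival a species difference. Serial sections already solve that by letting me find the widest profile. Nuclei, however, are about as large as a section is thick, so summing them through the series could roughly double the cell number, and unequally if human and mouse nuclei differ in size. Both readers would make the same error, so their agreement would not expose it.

I'll run the staining as planned, with EDAR, FGF20, DAPI, standard retrieval and the controls on sections flanking the series. My one addition is a written measuring rule for both species: follow each placode through consecutive sections, take its width where it is widest, and count a nucleus only in the stack containing its largest cross-section. I'll report the values as placodes from a single human specimen.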